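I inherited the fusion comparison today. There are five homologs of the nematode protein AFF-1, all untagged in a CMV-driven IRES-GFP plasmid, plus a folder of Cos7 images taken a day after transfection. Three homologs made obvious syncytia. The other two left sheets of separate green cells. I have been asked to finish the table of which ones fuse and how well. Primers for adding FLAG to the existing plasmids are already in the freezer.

What do those green cells tell me? The transcript is there, but GFP has its own translation start, so I know little about the protein upstream. A weak fusogen can look dead with IRES-GFP behind it. The mechanism is unproven, and I don't know whether this family is susceptible.

The FLAG primers can wait, then. I would be keeping the cassette while adding something else that can disturb fusion.

I need each homolog untagged and alone on its transcript, in one backbone. The two negatives come first. I believe the three positives, but I will move them too for a fair ranking.

I'll run both formats in Cos7 with empty vector and a known fusogen, fix at 18 and 48 hours, and stain with DAPI and phalloidin. Spare wells will get a GFP plasmid. I'll count syncytia and size at least 30 across four wells per active construct, averaging two diameter measurements each, then apply Kruskal-Wallis and Dunn's tests.

If either negative reproducibly fuses without the cassette, I'll enter "fusogenic, construct-dependent detection." Otherwise, provided the controls work, I'll enter "no detectable fusion under these conditions" and look into expression and surface delivery.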